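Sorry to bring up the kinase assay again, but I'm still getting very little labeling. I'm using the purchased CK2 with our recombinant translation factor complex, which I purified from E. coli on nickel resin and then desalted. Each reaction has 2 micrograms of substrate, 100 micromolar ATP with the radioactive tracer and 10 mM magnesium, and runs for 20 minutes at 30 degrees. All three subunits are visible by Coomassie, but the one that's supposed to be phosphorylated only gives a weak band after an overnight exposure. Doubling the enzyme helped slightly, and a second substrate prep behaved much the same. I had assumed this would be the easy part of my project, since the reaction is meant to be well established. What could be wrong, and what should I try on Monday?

My first suspect is weak CK2 activity under your conditions, since two substrate preps behaved alike. Check whether you bought the holoenzyme or just the alpha subunit. If your complex is eIF2, its beta subunit needs the holoenzyme for efficient phosphorylation. Old or overly diluted tracer comes next, followed by carryover from your prep.

On Monday, run 2 micrograms of dephosphorylated casein alone, your complex alone, both together, and enzyme alone, since CK2 labels itself. Use 5 to 10 microcuries of fresh gamma-labeled ATP and lower the cold ATP to 25 micromolar, quadrupling the specific activity. Keep total salt around 100 to 150 mM for the holoenzyme, and sample at 20 and 60 minutes.

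If casein is weak too, replace the enzyme and buffer. If it labels well alone but poorly in the mixture, your prep is probably inhibitory. Bacterial nucleic acid survives desalting and can inhibit CK2, so if A260/A280 is near or above 1, add nuclease treatment and a high-salt wash, then dialyze.

If only your subunit stays weak, check that the construct retains the site and has no tag right beside it, then try the subunit alone to test accessibility. Cut out and count the band, too, because phosphate per mole of substrate will tell you whether the reaction is poor or just the exposure. If nothing else explains it and that subunit carries the His tag, move the tag to a partner subunit and compare labeling, since even a small tag far from the site might interfere.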